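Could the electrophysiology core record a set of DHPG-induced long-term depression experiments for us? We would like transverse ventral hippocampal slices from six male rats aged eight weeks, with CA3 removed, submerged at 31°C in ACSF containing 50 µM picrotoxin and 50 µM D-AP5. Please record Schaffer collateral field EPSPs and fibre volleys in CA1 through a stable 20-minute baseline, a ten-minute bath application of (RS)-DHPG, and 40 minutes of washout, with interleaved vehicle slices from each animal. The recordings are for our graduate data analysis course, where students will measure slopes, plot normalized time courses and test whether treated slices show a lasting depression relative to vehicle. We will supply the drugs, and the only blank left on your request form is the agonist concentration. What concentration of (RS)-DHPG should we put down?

The racemic mixture is only half active S enantiomer, so 100 µM (RS)-DHPG supplies about 50 µM of the agonist that counts. Group I metabotropic receptors respond half maximally at roughly several to ten micromolar, which puts that dose comfortably toward the top of the curve. Half as much would probably work too, but with six animals and a class looking for a lasting effect, I would prefer the stronger induction.

I wonder briefly whether ten minutes is long enough for the drug to arrive. With a typical submerged chamber holding 1 to 2 mL and flowing at 2 to 3 mL per minute, the bath should exchange within about three minutes, leaving most of the application for the tissue to respond. The same turnover means that free drug should be long gone by the end of the 40 minute washout. I would expect a deep initial depression that recovers partly, leaving a smaller persistent one for the students to measure.

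Excitability is the more plausible worry, because DHPG depolarizes pyramidal cells, picrotoxin removes fast inhibition, and ventral slices burst readily. But removing CA3 takes away the main recurrent source of those bursts, and D-AP5 limits prolonged discharges while also excluding NMDA receptor dependent plasticity. I see no reason there to lower the dose. Eight week old rats should still express this form of depression, and the ventral origin gives me no reason to expect it to fail.

Could a fading slice pass for depression? The stable baseline and interleaved vehicle slices address drift over a recording of only 70 minutes, and the fibre volleys will show whether fewer axons are being recruited. The request already covers what the students need to interpret the result.

I am confident that the usual choice suits this preparation. Put down 100 µM (RS)-DHPG for the ten minute application.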